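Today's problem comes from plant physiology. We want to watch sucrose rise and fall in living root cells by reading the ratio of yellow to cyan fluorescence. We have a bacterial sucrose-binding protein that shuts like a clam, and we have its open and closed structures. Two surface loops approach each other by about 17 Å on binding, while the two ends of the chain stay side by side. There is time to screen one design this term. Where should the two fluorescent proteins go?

Put them on the ends. I know the loops look better, but two bulky insertions may spoil folding or closure, even where small dyes do no harm. And distance is only part of FRET. Efficiency is E = 1/[1 + (r/R0)^6], where r is the separation, and R0^6 is proportional to the orientation factor κ², which runs from 0 to 4. If closure turns one tightly tethered fluorophore relative to the other, you can get a signal with no change in distance. Both explanations are likely, though unproven.

First, build donor, linker, intact binding protein, linker, acceptor, with exchangeable fluorophore cassettes.

Second, and here is where your effort belongs, cross every native and circularly permuted donor with every such acceptor. Permutation changes the angle at which a fluorophore is held. Five of each gives 25 pairs, and you should make them all, because you cannot predict the winners.

Third, record full emission spectra at low and high sucrose. Keep clones whose two peaks move reproducibly in opposite directions, whichever one rises. Discard those that merely brighten or dim.

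Fourth, vary each linker independently over three, five and seven residues. Rigid polyproline linkers can wait.

Fifth, confirm reversible FRET from the donor lifetime, using E = 1 − τ(sensor)/τ(donor alone). Be ready to resolve a shift of only a couple of tenths of a nanosecond.

Sixth, titrate the purified sensor with sucrose, with likely competitors such as maltose and glucose, and with mixtures, since fusion can change selectivity. Then recalibrate in the root compartment you will image, where affinity and range may differ.

Direct comparisons of the two designs are scarce, so your screen is the real test. If it yields nothing, or the protein needs free termini, try insertions in exposed loops away from the pocket.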